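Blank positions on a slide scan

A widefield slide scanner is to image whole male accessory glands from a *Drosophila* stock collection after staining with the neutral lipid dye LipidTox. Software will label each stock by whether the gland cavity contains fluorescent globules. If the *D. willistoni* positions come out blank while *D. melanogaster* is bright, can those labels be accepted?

Change the blank calls to unknown. In *D. willistoni*, LipidTox shows the globules poorly until the gland is punctured, so scanning whole glands risks a false absence.

Stain punctured glands beside identically treated *D. melanogaster*, and verify under transmitted light that the secretion remains. Fluorescent globules mean presence. If none appear, try LysoTracker Deep Red, a second dye that is not lipid-specific, on other opened glands. Accept a negative only when retained contents stay dark with both dyes and the control stains. Repeat any inconclusive preparation.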